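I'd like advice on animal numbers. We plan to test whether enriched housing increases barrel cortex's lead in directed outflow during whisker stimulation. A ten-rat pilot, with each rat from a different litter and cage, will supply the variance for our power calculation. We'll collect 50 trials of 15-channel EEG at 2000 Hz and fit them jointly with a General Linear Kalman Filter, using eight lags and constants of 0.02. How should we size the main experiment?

Clustering among littermates or cagemates would usually be the first concern, but your pilot animals share neither litters nor cages.

Your calculation does, though, rest on the output of a highly adjustable model that reacts quickly to its input. Such models turn random fluctuations into apparent effects, and any planning based on them inherits the distortion. More subjects will only measure the distorted quantity more precisely.

For you, the quick reactions come from joint fitting, and the adjustability from the lags needed at 2000 Hz. Spurious connections can shrink barrel cortex's apparent lead towards nothing. The pilot would then describe mostly estimation error, and you might order far too many rats or abandon a workable experiment.

Settle the estimator before the numbers. At this rate and these constants, a joint fit can miss the true driver even with excellent fit statistics. Fit the pilot trials one at a time, with eight lags and constants of 0.02–0.05, and average their squared partial directed coherence. Your 50 trials should be ample, but allow for a later peak when setting the analysis window. For each rat, subtract the runner-up's summed outflow from barrel cortex's at that peak, and confirm that the 95% bootstrap interval across rats is above zero. Then size the experiment from the standard deviation of those margins and the smallest housing effect you care about.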